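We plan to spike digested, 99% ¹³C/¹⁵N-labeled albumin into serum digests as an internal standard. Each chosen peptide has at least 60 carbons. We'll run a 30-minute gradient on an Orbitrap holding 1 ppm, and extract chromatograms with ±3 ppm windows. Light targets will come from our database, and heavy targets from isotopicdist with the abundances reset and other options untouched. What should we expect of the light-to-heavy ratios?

Overlap between light and heavy envelopes is a common fear, but with 60 or more labeled carbons they will be well separated.

I'm more concerned that a narrow acceptance window is centered on a number computed outside the software's design range. Carrying a method's defaults into very different conditions can introduce an error larger than the instrument's. The more selective the window, the more readily it then excludes the real signal.

Only your heavy targets are exposed to this. Whether they move up or down, a shift beyond 3 ppm would lose some or all of the standard's signal while leaving the light signal intact. I'd therefore expect inflated or missing ratios, which could be mistaken for high albumin, a degraded standard or poor calibration.

For almost fully labeled peptides, isotopicdist can give masses more than 5 ppm from the truth. This probably arises because its Fourier window, point count and monoisotopic reference were chosen for natural abundance. The size is not well established, so the loss for your particular peptides is a suspicion to check.

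Calculate each fully labeled mass as the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. Generate the patterns with a direct centroid calculator such as emass, confirming that its 100% values agree well within 1 ppm. Then convert to m/z and inject the standard alone. Its peaks should fall within about 1 ppm of the new targets, letting you keep your ±3 ppm windows.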